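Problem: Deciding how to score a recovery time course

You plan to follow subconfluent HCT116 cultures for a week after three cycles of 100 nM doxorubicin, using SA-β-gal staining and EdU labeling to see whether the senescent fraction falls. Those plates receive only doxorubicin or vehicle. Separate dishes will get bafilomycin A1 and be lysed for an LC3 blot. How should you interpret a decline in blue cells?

The usual approach is to read fewer blue cells as a smaller senescent fraction, and its weakness is that staining can vanish while the cells remain. That happens when doxorubicin-induced senescent HCT116 cells receive 10 nM bafilomycin A1 for 24 hours. A week after washout they barely stain, yet enlarged, polyploid cells with abundant p21 are still there.

Check which dishes get the inhibitor. Here it goes only into those destined for the blot. The stained plates never meet a lysosomal inhibitor and are subconfluent, so SA-β-gal remains a reasonable marker when paired with evidence of arrest.

Stain at pH 6.0 for the same length of time at each time point, including the vehicle control. Score several fields per well for the percentage of blue cells, and score EdU uptake in matched wells. Record cell totals too, since small, dividing cells can dilute the blue ones.

Keep SA-β-gal in your definition. If the blue fraction falls as the EdU-positive fraction rises, report that senescent cells make up a declining share of the culture.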